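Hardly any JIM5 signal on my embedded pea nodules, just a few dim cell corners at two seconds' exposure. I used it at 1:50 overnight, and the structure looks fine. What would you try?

I'd try 1:5 or 1:10 first, since 1:50 is dilute for JIM5 supernatant. Cell corners are where its sparsely esterified pectin epitope is expected, so the pattern may be real. Run these on neighbouring sections, alongside a no-primary control:

1. Compare 1:5 with 1:50 at the same exposure. Brighter corners point to dilution.
2. Pretreat with 0.1 M sodium carbonate for an hour, rinse and label. Widespread signal means the pectin was mostly methylesterified and your antibody works.
3. Label with JIM7, also a rat antibody. If that is dim too, check that your secondary is anti-rat, as anti-mouse can cross-react weakly, and try a fresh aliquot.

Ordinary PBS or TBS is fine, but if your buffer contains 500 mM NaCl, which may weaken JIM binding, also try 100 mM for washes and antibody dilutions.

If JIM7 is bright but JIM5 stays faint after carbonate, replace it or use LM19. If everything fails and the tissue was osmicated or in epoxy, re-embed fresh nodules in LR White without osmium.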